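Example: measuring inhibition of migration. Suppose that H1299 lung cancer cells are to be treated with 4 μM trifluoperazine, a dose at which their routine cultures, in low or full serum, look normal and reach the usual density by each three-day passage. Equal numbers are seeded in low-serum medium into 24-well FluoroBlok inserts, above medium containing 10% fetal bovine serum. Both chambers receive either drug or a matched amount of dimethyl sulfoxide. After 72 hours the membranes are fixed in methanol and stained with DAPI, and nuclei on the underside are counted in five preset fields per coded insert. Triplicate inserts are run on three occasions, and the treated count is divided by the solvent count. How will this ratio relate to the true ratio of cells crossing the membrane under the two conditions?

The count beneath each membrane reflects how many cells crossed, together with any division or loss of those cells afterwards. Dividing by the solvent count removes these other contributions only if they are alike in both conditions.

Growth is the main candidate for a difference. Seventy-two hours allows roughly two to three doublings of H1299 cells in full serum, so a drug that slowed division would leave fewer nuclei underneath even with motility untouched. To halve the count by itself, it would have to cost the cells about one whole doubling. Yet cultures at this same dose look normal and reach their usual density over the same three days, in both low and full serum, which covers the conditions on either side of the membrane. A small delay could escape routine inspection, but a substantial one should show up as thinner cultures over successive passages. Division will therefore multiply both counts by about the same factor.

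The serum gradient also fades over three days as protein diffuses through the pores. This happens in both sets of inserts, which have the same media and geometry, and drug is present on both sides, so there is no meaningful drug gradient. The fading means that the assay includes random migration as well as chemotaxis, but a cell that crosses by either route is still a crossing cell. Fixation, staining and field selection are likewise shared, and counting nuclei makes the result insensitive to modest changes in cell spreading or staining brightness.

The measured ratio should therefore approximate the true ratio of cells crossing, with no substantial bias expected in either direction. A value of 0.5, for example, can reasonably be read as about half as many cells crossing in 4 μM trifluoperazine, although the raw counts will include descendants of the cells that crossed.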